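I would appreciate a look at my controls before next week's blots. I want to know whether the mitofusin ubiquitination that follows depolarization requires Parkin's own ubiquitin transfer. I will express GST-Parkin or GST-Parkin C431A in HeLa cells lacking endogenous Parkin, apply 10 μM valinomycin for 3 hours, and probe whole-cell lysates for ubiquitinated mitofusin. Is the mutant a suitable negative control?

It is suitable. GST-C431A misleads when the measurement is recruitment, because GST, like Ash, enables the inactive protein to gather on depolarized mitochondria. Someone scoring its location could wrongly decide that efficient recruitment is independent of catalysis, and would need HA alone or EGFP instead.

You are measuring ubiquitin transfer. C431A lacks the cysteine through which Parkin passes ubiquitin to its substrates, and no tag supplies a replacement. However much mutant reaches the mitochondria, it cannot perform that reaction.

Set up wild type, C431A and empty vector, each with valinomycin and with DMSO. Lyse the samples together under conditions that preserve ubiquitin conjugates, and load equal amounts of protein. Probe for mitofusin, for GST to confirm comparable expression, and for a loading control. Attribute the modification gained on depolarization with wild type, above that in the mutant lanes, to Parkin's catalytic activity. Keep both GST constructs and run the blots as planned.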